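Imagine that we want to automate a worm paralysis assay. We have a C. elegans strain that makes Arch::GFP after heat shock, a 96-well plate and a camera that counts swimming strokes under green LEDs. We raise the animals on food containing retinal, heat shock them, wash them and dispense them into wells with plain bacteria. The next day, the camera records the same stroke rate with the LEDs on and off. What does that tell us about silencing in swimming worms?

The usual approach treats retinal as something a worm stocks up on, and its flaw is that the stock does not last. Put two clocks side by side. After the wash, free retinal seems to become inadequate within about six hours. After heat shock, Arch needs about twelve hours to become fully effective. Most of the protein therefore arrives too late to be loaded, and you get essentially no paralysis, however green the animals look. We have learned nothing about swimming yet.

Retinal that is already bound to Arch does last, for a day or more. So let the worms recover in the dark at 20°C on bacteria containing 500 µM retinal, wait twenty-four hours, and only then wash and dispense them. If they are already in the wells, feed them retinal for three hours to load the existing protein.

These timings rest on limited behavioral evidence. Check them in your instrument with some animals that always have retinal and some that never do. Your washed worms should now behave like the first group.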